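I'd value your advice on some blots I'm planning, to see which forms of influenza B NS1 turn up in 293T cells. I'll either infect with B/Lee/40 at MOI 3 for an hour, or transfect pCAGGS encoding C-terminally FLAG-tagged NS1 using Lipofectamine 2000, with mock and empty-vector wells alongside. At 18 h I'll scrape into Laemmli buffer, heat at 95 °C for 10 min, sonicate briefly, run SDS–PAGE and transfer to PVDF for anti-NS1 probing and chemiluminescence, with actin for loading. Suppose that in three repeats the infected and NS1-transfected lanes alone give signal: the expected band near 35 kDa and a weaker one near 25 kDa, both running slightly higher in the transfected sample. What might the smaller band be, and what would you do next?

It's most likely NS1 missing roughly 10 kDa from its N-terminus. Could the antibody be seeing a host protein? That would normally appear in your mock and empty-vector lanes, and even an induced one wouldn't shift when NS1 is tagged. Both bands shift, so both should retain the C-terminus, and transfection alone shows that no other viral protein is needed.

That leaves cleavage or a downstream translation start. I'd confirm with anti-FLAG and compare lysate warmed to 70 °C, since boiling can split Asp–Pro bonds. Then I'd pull down the fragment, map its N-terminus by mass spectrometry, and mutate the candidate cleavage site or internal AUG.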